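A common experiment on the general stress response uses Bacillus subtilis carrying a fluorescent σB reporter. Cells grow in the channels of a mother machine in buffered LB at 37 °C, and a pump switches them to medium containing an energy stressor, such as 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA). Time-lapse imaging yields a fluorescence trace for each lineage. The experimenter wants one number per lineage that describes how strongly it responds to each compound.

Each trace records a chain of events: the drug travels through the tubing, disturbs metabolism and activates σB, and the reporter accumulates. CCCP blocks ATP production directly, giving half-maximal fluorescence in about 20 minutes and a transient response. MPA depletes guanine nucleotides, a less direct route that probably explains why it needs about 190 minutes. Its signal then stays high. A common reading at one hour therefore makes MPA look almost inactive.

Give each compound its own schedule. Measure the tubing delay with dye, and count time from drug arrival. For MPA, image a pilot every 10 minutes for at least 10 hours and calculate fractional induction as (mean signal − baseline)/(maximum − baseline). Where this stays above roughly 0.9, average four to six frames per lineage and subtract that lineage's pre-stress baseline. Without a pilot, allow 6–8 hours, which is an extrapolation, and confirm that the mean is flat. For CCCP, locate and score the brief peak.

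These timings come from one setup, so repeat the pilot whenever the dose or platform changes.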